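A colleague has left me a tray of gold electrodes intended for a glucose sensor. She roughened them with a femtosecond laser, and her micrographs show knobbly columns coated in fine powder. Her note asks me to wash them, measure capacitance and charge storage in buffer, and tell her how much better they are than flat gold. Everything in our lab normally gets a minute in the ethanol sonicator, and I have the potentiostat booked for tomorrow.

Those knobs may supply much of the area she wants measured. On heavily laser-textured platinum-iridium, a minute of sonication can snap off 5–10 µm features and still leave a handsome surface. If gold does likewise, I would understate her improvement without noticing. Leaving the powder would inflate it with particles that come off in use.

My first choice is CO₂ snow. On that alloy it stabilizes about equally well and usually retains more capacitance and charge storage, though fragments up to 2–4 µm still go. That limited evidence does not cover gold, so I need my own comparison.

I will set aside at least three electrodes each for snow, sonication and no cleaning. Above all, I must photograph the same spots before and after treatment, at about 1,000×, 5,000× and 20,000×. I will spray clamped parts at about 30° to the stage, just enough to clear the powder.

Then I will run 45 voltammetry cycles within a window suitable for gold and revisit those spots. Among surfaces that change much less than the uncleaned ones, I will compare single-cycle ∫|I|dt and Randles-fit capacitance, both per geometric area, with flat gold.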